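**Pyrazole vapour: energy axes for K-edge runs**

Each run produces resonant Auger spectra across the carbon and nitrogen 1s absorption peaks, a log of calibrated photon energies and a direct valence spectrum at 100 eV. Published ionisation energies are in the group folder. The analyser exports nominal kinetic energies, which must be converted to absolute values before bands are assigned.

Nuclear motion during the core-hole lifetime reshapes vibrational envelopes, so an origin that dominates at 100 eV may be impossible to identify on resonance.

1. Calibrate the direct spectrum on its adiabatic origin, since no resonance distorts it.
2. Overlay all isolated participator bands on their direct counterparts at every photon energy. Match resolution and float height and offset, so that only shape is judged.
3. **Select the least changed band with a measurable peak.** Stability outranks sharpness, because a misidentified origin costs a tenth of an eV or more.
4. Record that peak's direct binding energy as BE_ref. A published adiabatic value may not coincide with the maximum.
5. Measure its position KE_ref in each spectrum and add Δ = (hν − BE_ref) − KE_ref to all kinetic energies, since they share the offset.
6. Plot Δ against hν at fixed settings. Resemblance to the absorption curve suggests that the reference moves.
7. Repeat for the other edge, where strengths and shapes differ. If no band qualifies, use off-resonance spectra with identical analyser settings.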